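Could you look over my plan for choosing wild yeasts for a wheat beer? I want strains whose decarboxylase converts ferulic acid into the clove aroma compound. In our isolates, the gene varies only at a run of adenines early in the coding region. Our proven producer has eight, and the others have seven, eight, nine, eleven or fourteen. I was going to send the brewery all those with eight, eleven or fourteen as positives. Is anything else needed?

Send only the eights as predicted positives, and mark seven and nine OFF. List eleven and fourteen as "in frame, function unresolved". They add one and two amino acids, and a single extra residue can abolish activity. Evidence for that is sparse, so yours may well work. For each length, give ferulic acid to several independent isolates and measure the product beside your producer and a frameshifted strain, rechecking the run in those cultures. Accept a length if product consistently appears, and reject it if product is consistently undetectable.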